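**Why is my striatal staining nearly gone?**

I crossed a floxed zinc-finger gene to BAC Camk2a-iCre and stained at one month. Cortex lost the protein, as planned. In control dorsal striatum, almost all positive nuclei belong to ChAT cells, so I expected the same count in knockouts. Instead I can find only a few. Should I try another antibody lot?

That is probably real deletion. Despite its projection neuron reputation, this line recombines in roughly 80% of striatal cholinergic interneurons.

The expected fraction remaining is 1 − f × r, where f is the cholinergic share of positive nuclei and r is the recombined share of cholinergic cells. For you, that means about a fifth, or less with efficient deletion.

Evidence for that rate is limited, so measure r by staining a reporter cross for ChAT. Also compare ChAT cell density with Cre-negative littermates. If it is unchanged, the interneurons survived and lost your protein.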